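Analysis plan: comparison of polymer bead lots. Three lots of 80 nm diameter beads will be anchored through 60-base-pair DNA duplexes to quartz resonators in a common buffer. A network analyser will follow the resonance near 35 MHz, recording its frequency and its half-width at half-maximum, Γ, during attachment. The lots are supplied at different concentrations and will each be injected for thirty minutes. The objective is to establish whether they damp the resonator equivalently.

Conventionally, the ratio of bandwidth shift to frequency shift is extrapolated linearly to zero loading, but for anchored beads standing off the surface that intercept changes with the range fitted. Frequency responds in proportion to coverage and damping to roughly its 0.85 power. Their ratio gains about 40% with each tenfold drop in loading, without settling. We will therefore use extrapolation only for any directly adsorbed controls.

Bandwidth will be converted using ΔD = 2ΔΓ/f, where f is the measured resonance frequency and ΔΓ is unnormalized. Shifts will be referenced to the moment before attachment, with Δf normalized identically throughout. Points clearly above noise and drift will be binned up to the plateau.

The primary outcome will be a, defined by ln a = mean(ln ΔD − β ln |Δf|). All lots will share β = 0.85 unless free log–log fits support another common value. We will require ΔD/|Δf|^β to be flat and a to be stable over the overlapping range. Unequal exponents will trigger comparison of ΔD at identical |Δf|. Reports will state a, β, units and range.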